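A plant biologist who sees a green ring around a chloroplast naturally assumes that the green-tagged protein has gone there. Chlorophyll, after all, glows red. Yet chloroplasts can produce that ring with no tag at all, and the protein acquires a false address.

A microbiologist likewise assumes that optical density follows growth. But bacteria in brown wood hydrolysate can lighten the liquid as they cloud it, so growth reads low, and a sterile blank misses the change. In both cases, the surroundings contribute to a signal that we credit entirely to our subject.

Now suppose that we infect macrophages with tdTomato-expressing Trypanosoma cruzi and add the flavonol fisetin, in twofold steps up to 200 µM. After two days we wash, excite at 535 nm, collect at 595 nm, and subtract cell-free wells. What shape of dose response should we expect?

Fisetin glows mainly green, but the chloroplast warns us that a main colour isn't the only colour. And our blank, like the sterile broth, omits whatever happens when cells are present. The direction differs, though: fading broth removes signal, whereas fisetin would add it. I would suspect a curve that flattens or turns upward, falsely suggesting that the parasites withstand treatment.

With Leishmania in macrophages, flavonol aglycones do obscure tdTomato at tens of micromolar, even after washing and subtraction, probably because cell-bound compound emits into the channel. For our parasite that needs checking. So read washed, uninfected macrophages at each dose, and accept fluorescence only where they match vehicle. Meanwhile, treat chamber slides alongside, stain with Giemsa, count amastigotes in 200–500 cells per culture, and take your IC50 from those counts.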